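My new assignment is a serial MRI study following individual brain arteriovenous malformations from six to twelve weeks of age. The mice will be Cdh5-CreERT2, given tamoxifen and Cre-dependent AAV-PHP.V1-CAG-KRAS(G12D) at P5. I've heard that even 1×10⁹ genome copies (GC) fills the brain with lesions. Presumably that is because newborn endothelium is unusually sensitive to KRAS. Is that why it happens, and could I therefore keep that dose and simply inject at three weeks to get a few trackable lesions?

The effect itself is solid. At P5, 1×10⁹ GC produces dozens of malformations and shortens life, which would spoil both lesion tracking and repeat scanning. Burden and mortality follow the amount of mutant vector, and empty vector with tamoxifen produces no lesions.

I was too quick with the explanation, though. Special sensitivity in newborn vessels is plausible, but I'm treating a hypothesis as if it could set my protocol. Injecting at three weeks might give fewer lesions or still far too many, and I would need a fresh series from our usual delivery dose down to about 1×10⁷ GC.

Lowering the dose at P5 is the direct route. With 3×10⁷ GC, I can expect about two lesions at six weeks and mice that reach adulthood. I'll check our lot in two litters, logging deaths and counting across whole brains at P42. Most should survive with one to three lesions, or I'll shift the dose about threefold. Some will stay on to twelve weeks to check survival. I'm keeping P5 and starting at 3×10⁷ GC.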